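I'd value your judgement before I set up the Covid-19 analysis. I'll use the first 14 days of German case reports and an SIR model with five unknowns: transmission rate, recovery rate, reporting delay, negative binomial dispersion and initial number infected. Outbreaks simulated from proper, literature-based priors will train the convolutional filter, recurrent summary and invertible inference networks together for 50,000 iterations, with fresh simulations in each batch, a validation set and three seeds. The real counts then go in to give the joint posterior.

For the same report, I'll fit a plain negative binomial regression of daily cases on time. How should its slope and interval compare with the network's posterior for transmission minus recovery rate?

A virus in early German circulation meets almost exclusively susceptible people. It incubates, transmits and is cleared, with its host's report arriving days later. Even tens of thousands of infections barely deplete 83 million people, so expected daily cases grow exponentially at transmission minus recovery rate. A fixed reporting delay changes the curve's height without changing its logarithmic slope, provided the simulated outbreak starts early enough to cover that delay.

The counts cannot separate transmission from recovery, or delay from initial infections, which might seem to threaten the other estimates. However, proper priors give a well-defined posterior, and training on fresh simulations teaches the network to retain those ambiguities. The two rates can each be uncertain while their difference is well constrained. Substantial distortion would require a poorly learned correlation, which is unlikely with five parameters and this much training.

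Expanding testing and imported infections could make reports grow faster than local transmission. That may matter biologically, but both methods see the same counts and would absorb it similarly.

With a log link and time in days, the regression slope should therefore closely match the posterior centre for transmission minus recovery, with broadly similar intervals, roughly a few hundredths per day either side. Priors and dispersion uncertainty may produce modest differences. The subtraction must be done within each joint posterior draw to preserve the correlation. A much wider or shifted posterior would call for checking the priors, simulator or training, while agreement would support the growth estimate without identifying either rate separately.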